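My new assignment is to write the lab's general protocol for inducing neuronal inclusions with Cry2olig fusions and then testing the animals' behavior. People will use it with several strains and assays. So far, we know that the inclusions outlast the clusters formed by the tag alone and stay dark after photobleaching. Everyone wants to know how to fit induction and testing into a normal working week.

The protocol needs a measured deadline for each strain, since neither observation proves permanence. In worms, TDP-43::Cry2olig inclusions can remain immobile for six hours, then disperse around hour twelve, and the signal eventually looks largely nuclear again. Evidence from other groups is mixed, so I'll have every user check.

They will image separate cohorts from lights-off through 1, 6, 12, 16 and 24 hours, subtract unilluminated counts, and assay while counts remain near their starting level. Until then, my rule is to start immediately, finish within six hours and verify inclusions in siblings.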